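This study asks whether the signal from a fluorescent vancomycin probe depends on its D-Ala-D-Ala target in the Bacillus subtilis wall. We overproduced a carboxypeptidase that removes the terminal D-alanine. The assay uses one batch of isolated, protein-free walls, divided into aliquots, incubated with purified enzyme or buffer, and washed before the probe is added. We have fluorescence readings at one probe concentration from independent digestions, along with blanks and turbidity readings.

The analysis will compare treated and untreated signals directly.

A weaker signal is ambiguous when a target-consuming enzyme is overproduced inside the cells that generate the readout. Their output can fall for general reasons despite normal growth, so dose-response shifts and control drugs are needed. Here the enzyme acted on isolated walls, and the light comes from the bound probe itself. There is no living pathway or signaling system to disturb.

The analysis has five steps.

1. We will confirm that all readings fall within the instrument's linear range. Samples will be excluded only for recorded handling failures, such as a lost pellet.

2. We will subtract the matching blank from each reading and divide by turbidity to account for wall material lost during washing.

3. We will average repeated readings of each aliquot, treating each independent digestion as one replicate.

4. For each digestion and its buffer partner, we will calculate d = ln(treated signal/untreated signal). We will test the mean of d against zero with a two-sided t test at the 0.05 level.

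5. We will report the percentage of signal lost as 100 × (1 − exp(mean d)), with its 95% confidence interval, and plot every pair.

A clear decrease will be read as evidence that probe binding depends on intact D-Ala-D-Ala ends. Any remaining fluorescence could reflect incomplete digestion or binding elsewhere, and this design will not separate the two. An interval that includes zero will be reported as no detected effect.

The conclusion will apply to binding in this preparation. Laboratories have had mixed results when manipulating antibiotic targets in living cells, so anyone extending it to cellular sensing should check that in their own strain.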